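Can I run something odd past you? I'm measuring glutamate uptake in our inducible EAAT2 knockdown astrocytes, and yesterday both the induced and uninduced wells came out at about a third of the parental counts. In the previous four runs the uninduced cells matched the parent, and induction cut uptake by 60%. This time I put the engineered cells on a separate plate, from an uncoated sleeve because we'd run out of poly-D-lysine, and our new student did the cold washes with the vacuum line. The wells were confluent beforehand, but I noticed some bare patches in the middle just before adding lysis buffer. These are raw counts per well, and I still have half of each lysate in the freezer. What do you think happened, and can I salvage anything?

Most likely the cells came off during the washes. An uncoated plate and vacuum aspiration would explain the bare patches, and losing cells would lower raw counts in both engineered groups while sparing the parental plate.

You may be able to salvage it. Run a BCA assay on the frozen lysates, including the parent, with standards in the same lysis buffer (use micro BCA if they're dilute). Subtract background counts and express uptake per mg of protein.

- If uninduced uptake returns to the parental level and induced is about 60% lower, cell loss explains it.
- If protein is low but the groups still match, check the inducer and blot leftover lysate for EAAT2, buffer permitting. Their equal raw counts could reflect uneven cell loss or failed induction.
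- If protein is normal, suspect reduced EAAT2 expression on uncoated plastic or inducer in the uninduced wells.

Drop wells with protein near the blank. Even if the numbers recover, treat this run as supporting evidence, since the plates differed, and rely on your four good runs.

Next time, put all three groups on one coated plate, using poly-L-lysine if you're still out. Show your student how to tilt the plate, remove liquid at the edge with a hand pipette and add buffer down the wall, then check the monolayer after the first wash.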